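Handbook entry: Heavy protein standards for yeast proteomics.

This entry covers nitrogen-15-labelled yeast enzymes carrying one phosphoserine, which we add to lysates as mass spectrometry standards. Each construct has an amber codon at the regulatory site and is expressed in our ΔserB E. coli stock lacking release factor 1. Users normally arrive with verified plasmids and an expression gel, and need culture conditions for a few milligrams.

Transferring dense cultures into cool minimal medium saves isotope, but here near-cognate tRNAs can fill most amber sites with ordinary residues while yield looks healthy.

1. Seed complete labelled medium with 1% non-inducing starter, because low-density growth in this medium favours correct insertion.
2. Induce the unconcentrated culture at OD600 0.6–0.8 with 1 mM IPTG to catch exponential growth.
3. Hold at 37°C for fidelity. Cool towards 25°C only for insoluble targets.
4. Verify each standard by Phos-tag and mass spectrometry, since support comes from one site and 10–20% typically remains unmodified.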